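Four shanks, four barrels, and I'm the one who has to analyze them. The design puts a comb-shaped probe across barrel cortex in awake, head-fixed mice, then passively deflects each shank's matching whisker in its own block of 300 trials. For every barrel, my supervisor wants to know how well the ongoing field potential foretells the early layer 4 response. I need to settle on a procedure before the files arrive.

In awake mouse barrel cortex, the baseline power ratio that best predicts a whisker response typically has a numerator of about 1–27 Hz. If I default to the textbook 1–5 Hz, I'll understate predictability, because tuning adds about half again to held-out variance explained.

Each block is an ordinary single-whisker recording, so I'll treat it separately, using the matching shank's contact nearest layer 4. I don't need that shank's other depths, and current source density would do worse.

I'll hold back 90 trials and keep my filters causal. For targets, I'll zero the first 25 ms of response at onset, extract two principal components and bin their weights into quintiles. For inputs, I need the last 10 ms of baseline voltage relative to its −1000 to −200 ms mean, plus candidate-band power over 1–50 Hz power from the preceding 2 s.

A Gaussian-kernel support vector machine will predict quintile means, while five-fold cross-validation picks an upper edge between 5 and 40 Hz. My supervisor gets each barrel's chosen band and its variance explained on the 90 held-back trials, next to a shuffled control.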